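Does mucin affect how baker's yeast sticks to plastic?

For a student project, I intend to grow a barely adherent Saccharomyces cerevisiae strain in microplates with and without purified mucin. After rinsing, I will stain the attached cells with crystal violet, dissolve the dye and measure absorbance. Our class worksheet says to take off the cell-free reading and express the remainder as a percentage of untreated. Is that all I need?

First find out whether the cell-free reading qualifies as background. In one bacterial system with little biofilm, Photorhabdus laumondii TT01 given PLL lectins, protein in sterile medium retains more dye than protein in culture. Your worksheet would turn that into a negative percentage, even though treated and control cultures show no detectable difference. Yeast with mucin need not follow suit, but added protein and sparse attachment make it worth checking.

Fill at least three wells each with yeast plus mucin, yeast plus buffer, sterile medium plus mucin, and sterile medium plus buffer. Match the doses and volumes, and process everything together on one plate.

Look at the absorbances straight from the reader. A background cannot be larger than the total it belongs to, so a sterile group clearly above its yeast counterpart is unusable as a blank. Entering zeros does not repair it.

If you see that, skip the worksheet formula. Ask whether staining differs between the two yeast groups using their original readings, and give the sterile groups their own columns in your report.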